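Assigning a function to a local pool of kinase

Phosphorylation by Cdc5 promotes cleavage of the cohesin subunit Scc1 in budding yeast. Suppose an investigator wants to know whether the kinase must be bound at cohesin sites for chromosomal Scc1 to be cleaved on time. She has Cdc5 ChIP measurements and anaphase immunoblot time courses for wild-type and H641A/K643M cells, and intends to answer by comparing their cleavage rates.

The comparison tests recruitment only if the mutant kinase has left cohesin. H641A/K643M disables the phosphate pincer but leaves about half to two thirds of the ChIP signal, so nearly normal cleavage would not show that docking is unnecessary. Removing docking requires altering the peptide-binding cleft too. Repeat the time course with W517F/V518A/L530A or W517F/H641A/K643M, growing the cells with a repressible wild-type copy and switching it off in G1. Confirm normal mutant protein levels and near-background ChIP signal at arm cohesin sites, and only then interpret the cleavage rates.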